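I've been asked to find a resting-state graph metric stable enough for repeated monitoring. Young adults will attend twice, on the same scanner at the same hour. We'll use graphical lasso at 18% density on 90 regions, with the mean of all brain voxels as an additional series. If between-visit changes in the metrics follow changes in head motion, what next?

People will ask about time of day, but that is fixed across visits.

I'm less comfortable that we merely list the nuisance among the inputs to a sparse model. Being listed doesn't guarantee being adjusted for, perhaps because shrinkage weakens the relevant links.

Our voxel mean would then be a passenger, and I might reject a useful metric as unstable when the participant had simply moved more on one day.

From the little evidence available, a global node leaves motion effects as they are, and regression ahead of the fit reduces them. Graphical lasso alone doesn't escape them until density exceeds the 5–25% range. My next attempt will be to regress the voxel mean from every region, separately for each visit, and refit the residuals at 18%. I'll keep the unregressed graphs and extend both versions to 50% density. If this works for repeat visits, metric changes should follow displacement changes less closely in the sparse residual graphs.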